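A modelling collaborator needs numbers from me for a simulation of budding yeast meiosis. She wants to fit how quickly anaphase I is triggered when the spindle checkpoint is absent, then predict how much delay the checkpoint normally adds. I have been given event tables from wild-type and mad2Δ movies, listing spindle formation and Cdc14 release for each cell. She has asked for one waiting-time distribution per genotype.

Whatever I label as anaphase will set her rate constant. In mad2Δ, Cdc14 release commonly happens before kinetochore splitting, so these tables could make the unrestrained rate too high and the inferred checkpoint delay too long. A good fit would not reveal the mistake.

I should supply waiting times that end at bulk Rec8 loss. That means imaging Rec8-GFP with Mtw1-tdTomato and recording kinetochore reclustering (t0), splitting (t1), and the start of a sudden, persistent fall in Rec8 (t2). The protected pericentromeric pool doesn't count. I'll verify the fall against poleward separation in every strain before freezing the scoring rule.

Her anaphase step should be fitted to t2 − t1. She needs another step for t1 − t0, since mad2Δ is slow there, and one waiting time would fold that delay into the shortened metaphase.

Because she really wants checkpoint removal, I'll include mad3Δ, which preserves event order, and flag its own chromosome–spindle association defect. Anything peculiar to mad2Δ should stay out of her checkpoint parameter.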